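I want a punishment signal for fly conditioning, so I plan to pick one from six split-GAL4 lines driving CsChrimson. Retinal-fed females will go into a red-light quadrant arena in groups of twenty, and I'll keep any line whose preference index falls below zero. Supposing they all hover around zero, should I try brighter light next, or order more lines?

Look first at your pass mark. Zero describes an animal on which nothing acts, so it assigns the outcome of the whole procedure to one ingredient. Yet the means of delivering a treatment can have effects too. Plant stem pieces shaken with solvent can yield shoots with doubled chromosomes without the doubling drug, possibly through stress.

Your delivery involves transgenes and visible light. If those draw flies into the lit quadrants, a moderately aversive neuron might only bring them back to even, and you would discard a useful line.

Empty split-GAL4 flies carrying the effector can indeed be attracted to red light, for unknown reasons, even when empty conventional GAL4 flies aren't. So before changing lamps or lines, cross a stock with both enhancerless hemidrivers to your CsChrimson stock. Interleave the offspring with your candidates, matching retinal, rearing and light, and subtract their mean index. If they scored +0.2, a line at zero would have an effect of −0.2. Take the lines that fall reliably below this control into your conditioning pilot.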